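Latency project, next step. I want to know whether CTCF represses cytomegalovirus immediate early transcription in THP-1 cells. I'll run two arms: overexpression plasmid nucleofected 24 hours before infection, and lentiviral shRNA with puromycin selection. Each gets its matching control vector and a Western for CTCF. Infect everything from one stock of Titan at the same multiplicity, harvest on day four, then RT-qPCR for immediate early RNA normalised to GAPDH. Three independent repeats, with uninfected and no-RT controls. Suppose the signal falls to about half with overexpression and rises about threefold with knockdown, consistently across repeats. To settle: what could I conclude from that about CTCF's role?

Let's follow a cell through each arm. In one, we shock it, fill it with plasmid and add virus a day later, when it may still be mounting an interferon response to the DNA. That could lower immediate early RNA, but the control cell has had the same shock and a similar DNA load. In the other arm, both knockdown and control cells have been through lentivirus and puromycin. For stress to explain our result, it would have to suppress expression specifically with extra CTCF and enhance it specifically with less, which is a lot to ask.

Now the virus arrives. Could CTCF have changed the cell surface enough to alter entry? It regulates many genes, so that is possible, and GAPDH would not correct for it. But we would need roughly half as many genomes delivered in one arm and three times as many in the other. Nothing here points to such a large, reciprocal effect on entry, whereas CTCF has a known binding site in the first intron of the major immediate early gene. Viral DNA qPCR on the same cells would be a useful addition, but entry is the less likely explanation.

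Then our cell waits four days. Is it still an undifferentiated monocyte-like cell? Differentiation would release immediate early expression, so knockdown could act that way, and we would watch for cells sticking down and spreading. However, overexpression lowers the signal in cells that are already undifferentiated, which differentiation explains poorly. The plasmid is also fading by harvest, which would tend to shrink our effect.

So we can reasonably conclude that CTCF represses immediate early expression in infected THP-1 cells, with opposite manipulations by different methods agreeing. Transcriptional repression is the likeliest reading. To claim that it acts directly on the viral locus, we would add CTCF ChIP and a binding-site mutant.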